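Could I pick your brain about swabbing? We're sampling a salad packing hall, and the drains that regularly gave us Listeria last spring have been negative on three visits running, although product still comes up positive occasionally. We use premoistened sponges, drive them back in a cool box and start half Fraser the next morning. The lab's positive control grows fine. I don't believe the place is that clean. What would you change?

My best bet is sanitiser carried over in the sponges, killing Listeria overnight. Premoistened doesn't always mean neutralising, and a healthy lab control never faces that exposure. Ask whether the chemicals, sponges or visit times have changed since spring.

I'd make these changes, in order:

1. Match the neutraliser to the sanitiser. Dey-Engley broth covers quats and chlorine, but confirm peracetic acid and peroxide cover with the supplier. Remember that treated salad wash water also reaches the drains.

2. Sample at least three hours into production, away from any drain dosing. Lift the grate and basket, and scrub the undersides, seals and pipe wall hard enough to remove biofilm.

3. Help injured cells recover. Transport at 1 to 8 °C without touching the ice packs, and start enrichment that day if possible. Massage each sponge in about 100 mL of prewarmed half Fraser and give it a full 24 to 26 hours at 30 °C.

4. Allow for overgrowth by drain flora. Plate both enrichments regardless of blackening, on ALOA and a second agar, and read through 48 hours. Pick several colonies, since L. innocua can mask L. monocytogenes.

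To separate these in one visit, take paired sponges from a few formerly positive drains by both your current and revised methods. Back at the lab, spike one of each pair, plus an unused sponge, with roughly 10 to 50 CFU before any hold. If the unused sponge recovers but drain sponges fail, you have inhibition: nearly bare plates suggest sanitiser, and crowded ones suggest competition. If the unused one fails too, check the sponge lot, storage and inoculum. If all the spikes recover, concentrate on where and when you sample.

The drains could also have been fixed while another source persists. If they stay negative, move to conveyor rollers, slicers, spin dryers, chiller drip trays and incoming leaves. Sequencing the product isolates against last spring's would help, because a repeated strain suggests a resident source, while varied strains point towards raw material.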